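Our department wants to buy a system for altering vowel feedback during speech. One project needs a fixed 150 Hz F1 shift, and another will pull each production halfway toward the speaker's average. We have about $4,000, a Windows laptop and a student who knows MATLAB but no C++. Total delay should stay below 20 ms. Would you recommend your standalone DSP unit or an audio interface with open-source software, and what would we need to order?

I'd buy an audio interface and use Audapter, which is free and controlled from MATLAB. It handles fixed formant shifts and shifts that depend on the current formants, so both projects should be possible without C++. A standalone DSP unit is better when you need very low delay or a fixed setup independent of a computer, but only consider one after seeing your halfway manipulation demonstrated in its recorded output.

Order an interface with a native ASIO driver, such as a Focusrite Scarlett or MOTU M4 ($200 to $300), or an RME Babyface Pro FS (about $1,000) for especially good latency. Check Audapter compatibility before the return period ends. Add a headworn microphone with an XLR adapter ($200 to $500), insert earphones such as the Etymotic ER-2 or similar research models (roughly $700 to $1,500), foam tips, cables and a small mixer with a headphone output for adding masking noise ($100). Keep about $500 for a sound level meter and 2 cc coupler, or borrow them from audiology. These prices are approximate, and you should confirm that your MATLAB license includes the Signal Processing Toolbox.

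For the first project, set a constant F1 perturbation, checking the units because Audapter can use ratios or mels as well as hertz. For the second, measure each vowel's average from about 30 baseline tokens, then build a perturbation field that shifts each F1 and F2 pair toward that average. You'll need a version with two dimensional fields.

A halfway setting will probably do too little, because natural deviations are small relative to tracking and filtering errors. You may need the full pull just to halve them. Setups vary, so pilot the full pull first and measure formants in the microphone and earphone recordings with an independent tracker such as Praat. Divide mean heard distance from the average by mean produced distance. Unaltered feedback should give about 1, and weaken the pull only if it gives clearly below 0.5.

Delay is the other main risk, since 20 ms is achievable but not guaranteed. Start at 48 kHz with a buffer of 96 samples, matched to Audapter's frame settings, with the laptop plugged in and direct monitoring off. Record the microphone and earphone signals together on a separate recorder and measure the lag with shifting enabled, because software figures omit hardware delay. If it's too long, reduce the buffer and Audapter's nDelay setting, then recheck formant tracking.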